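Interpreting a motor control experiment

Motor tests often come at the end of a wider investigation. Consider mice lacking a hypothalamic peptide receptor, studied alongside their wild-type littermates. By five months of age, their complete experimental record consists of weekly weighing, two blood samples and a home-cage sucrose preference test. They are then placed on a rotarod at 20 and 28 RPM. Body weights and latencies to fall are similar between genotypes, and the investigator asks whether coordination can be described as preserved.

Earlier testing makes such a result ambiguous when it provides motor practice. A few rotarod sessions, even on another protocol, may allow impaired mice to catch up with controls. Weighing, blood sampling and drinking sucrose provide no such practice, so these animals met the rod untrained and the usual interpretation holds. Inspect the latencies by trial and sex, compare genotypes with speed as a repeated measure, and report the difference with its confidence interval. If that interval excludes a meaningful deficit, describe coordination as preserved at the speeds tested.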